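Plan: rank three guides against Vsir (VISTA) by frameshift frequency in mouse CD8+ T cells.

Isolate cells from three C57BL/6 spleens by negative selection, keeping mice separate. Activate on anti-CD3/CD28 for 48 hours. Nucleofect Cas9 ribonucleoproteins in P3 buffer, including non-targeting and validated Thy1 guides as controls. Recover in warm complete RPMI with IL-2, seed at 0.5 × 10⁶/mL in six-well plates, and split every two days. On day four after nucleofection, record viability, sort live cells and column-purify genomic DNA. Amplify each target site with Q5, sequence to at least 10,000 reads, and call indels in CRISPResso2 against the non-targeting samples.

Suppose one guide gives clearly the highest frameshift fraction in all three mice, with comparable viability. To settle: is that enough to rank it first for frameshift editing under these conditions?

The number being ranked begins as a repaired cut in a T cell chromosome, so I want to know which alleles reach the sequencer. Cas9 ribonucleoprotein does most of its cutting within roughly the first two days, and activated cells repair breaks promptly. By day four, I would expect few unresolved breaks and little further editing. The Thy1 control would expose a general delivery failure, while a guide that loads or cuts poorly deserves its lower rank.

Edited cells could then disappear or be outgrown. VISTA can restrain T cells, so losing it might alter expansion, and comparable viability does not prove equal growth. However, all three guides target the same gene, and a shared knockout effect would tend to shift their fractions without reversing their order. A guide-specific growth penalty would have to be strong to create a clear gap in four days. Splitting mixed suspensions should not favour any genotype, and sorting on viability alone does not select for VISTA expression.

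At amplification, large deletions that remove a primer site drop out, as do translocations and lost chromosomes. The result is therefore a fraction of amplifiable alleles. That could matter in a close contest, but nothing here suggests losses uneven enough to displace a clear winner. Small indels barely change amplicon length, so they should amplify much like the unedited sequence. Polymerase and sequencing errors are mostly substitutions on the usual short-read platforms, and any locus-specific indel background would appear in the non-targeting samples.

Finally, a frameshifted allele might still yield protein through exon skipping or a downstream start codon. That would matter for a claim about VISTA loss, but the question concerns frameshift frequency, which the DNA reports directly.

I would go ahead as planned and rank that guide first for frameshift editing under these conditions. With a clear lead in all three mice, I am fairly confident that the risk of selective cell or allele loss reversing the order is small.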